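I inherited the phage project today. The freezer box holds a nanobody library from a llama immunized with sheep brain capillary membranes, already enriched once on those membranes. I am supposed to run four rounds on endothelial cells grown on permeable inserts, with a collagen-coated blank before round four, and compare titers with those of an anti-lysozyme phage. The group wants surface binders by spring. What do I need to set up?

Capillaries come wrapped in basement membrane, so I may have more matrix binders than surface binders. My monolayers will lay down matrix and keep those phage, and beating anti-lysozyme would look like success either way. The collagen blank offers too few antigens and comes after three amplifications.

So I need extra inserts of these cells, stripped without enzymes to leave their matrix. I'll preadsorb on them before every selection, starting with the first, and pan only what stays free. I'll titer the fraction recovered from each surface and look for cells to pull well ahead of matrix.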